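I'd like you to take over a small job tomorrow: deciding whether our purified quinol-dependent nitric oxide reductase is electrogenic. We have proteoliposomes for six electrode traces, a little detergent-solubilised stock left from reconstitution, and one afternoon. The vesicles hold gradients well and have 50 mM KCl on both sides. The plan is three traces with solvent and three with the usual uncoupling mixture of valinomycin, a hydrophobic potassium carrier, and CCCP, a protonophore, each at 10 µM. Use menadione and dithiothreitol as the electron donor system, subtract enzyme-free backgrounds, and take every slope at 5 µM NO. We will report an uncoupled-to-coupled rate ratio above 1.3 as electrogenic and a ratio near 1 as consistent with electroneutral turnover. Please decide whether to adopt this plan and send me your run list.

Your logic is that an electrogenic enzyme builds a voltage that slows it, so removing the voltage should speed it up. Leaky vesicles would erase that effect, but yours hold gradients, and 50 mM potassium is ample for valinomycin. Chemical NO consumption is covered by the backgrounds, and reading every slope at 5 µM deals with substrate inhibition by NO.

Dithiothreitol could inactivate CCCP, which I know reacts with thiols. However, valinomycin should still collapse the voltage, so that alone is unlikely to hide electrogenicity.

The ratio also assumes that the additives act only on the gradient. This enzyme takes a hydrophobic quinol at a site within the membrane, where both compounds will accumulate far above their nominal 10 µM. Either might interfere with menadiol oxidation. I don't know that they do, but a twofold release combined with 50% inhibition would give a ratio of one, and we would misread an electrogenic enzyme. Enzyme-free backgrounds cannot reveal that. The solubilised stock can, because it has no gradient to release, and testing it costs no vesicles.

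I will therefore adopt the plan with that test placed first. After calibration and backgrounds with solvent and mixture, I will run four small solubilised samples in the order solvent, mixture, mixture, solvent, using the same donors and reading at 5 µM NO. If the rates agree, I will keep your concentrations. If they differ, I will test valinomycin alone at about 0.1 µM, normally enough to collapse the voltage, and use that if it leaves the rate unchanged. If even that alters the rate, I will save the vesicles and report that we need another uncoupler.

The six vesicle traces will then run as solvent, uncoupled, uncoupled, solvent, solvent, uncoupled, with matching backgrounds. Detergent may dilute an inhibitor differently from lipid, so a clean test makes me reasonably confident rather than certain. With that test passed, I will report a reproducible ratio above 1.3 as electrogenic, and one near 1 as consistent with electroneutral turnover.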